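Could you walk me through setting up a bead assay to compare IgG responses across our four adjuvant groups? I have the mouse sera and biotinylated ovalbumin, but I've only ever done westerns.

Use avidin-coated magnetic beads on a Luminex reader, or ELISA on streptavidin plates if you lack one. Incubate beads with biotinylated ovalbumin for 30 minutes, trying 1 to 10 µg per million beads, then wash. Use PBS with 1% BSA and 0.05% Tween 20 throughout.

Mix 2,000 beads per well with 50 µL diluted serum and shake for an hour in darkness. Wash three times on a magnet, add PE anti-mouse IgG at 2 to 4 µg/mL for 30 minutes, wash, and read at least 50 beads per well.

Pilot fourfold dilutions from 1:100, then choose three in range. Include blanks, naive serum, ovalbumin-free beads and a pooled immune serum standard curve on each plate. Spread groups across plates and compare log concentrations by ANOVA, with one value per mouse. If the pilot curves plateau at very different heights, run the same full series for every mouse and compare background-subtracted area under the signal versus log-dilution curve, since midpoint titers (EC50) ignore height.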